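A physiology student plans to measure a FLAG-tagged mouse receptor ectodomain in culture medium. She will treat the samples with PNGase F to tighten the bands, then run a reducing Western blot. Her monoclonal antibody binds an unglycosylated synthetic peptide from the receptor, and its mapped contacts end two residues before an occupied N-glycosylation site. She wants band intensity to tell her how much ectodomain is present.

**1. Does binding to the bare peptide guarantee detection after digestion?**

No. PNGase F leaves aspartate where the glycosylated asparagine was. AP33, another antibody that requires no sugar, detects untreated and EndoH-treated soluble hepatitis C H77 E2 on reducing blots but misses the PNGase F product. A changed residue beside its epitope is one possible cause. Whether the mouse antibody behaves similarly is unsettled, but the neighboring site is reason to check.

**2. How should she check?**

She should load untreated, mock-digested and digested samples twice, transfer the unstained gel, and probe one set with her monoclonal and the other with anti-FLAG. The mock digest reveals losses caused by heating and incubation alone.

**3. Suppose that only her monoclonal loses the digested band. What follows?**

The ectodomain is on the membrane, and her antibody no longer recognizes it. Taking that lane at face value would score protein that is present as absent. She should try anti-FLAG first for measuring digested samples and keep the monoclonal for undigested ones.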